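Magnesium can revive a transporter that seems to need calcium. In low-salt buffer, the negatively charged vesicles holding the protein probably require divalent ions to stay intact. Withdrawing calcium then stops uptake whether or not the protein senses it, and a test of regulation gives a false positive.

Likewise, fly muscle carrying an introduced gene may respond weakly to packets of transmitter because of the driver used to express that gene. The mechanism is unknown, but larvae with the driver alone reveal the effect. In each case, an all-or-nothing comparison changes more than the property under test.

Consider a worked case.

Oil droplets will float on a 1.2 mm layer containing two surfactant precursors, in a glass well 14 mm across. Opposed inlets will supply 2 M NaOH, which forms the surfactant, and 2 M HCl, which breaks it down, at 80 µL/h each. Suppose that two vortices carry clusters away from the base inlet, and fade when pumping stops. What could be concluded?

Stopping the pumps withdraws concentrated solutions as well as fresh surfactant, just as removing calcium withdraws charge as well as a signal. The result would show only that the motion needs the feeds. Calling it all Marangoni flow would overstate the surfactant's role.

Molar acid and base can drive paired vortices in millimetre layers without forming surfactant. Buoyancy may be responsible, although heat and salt gradients have not been excluded. Clustering, by contrast, depends on surfactant.

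The two must be attributed separately. Repeat the run without one precursor, then without the other, leaving feeds and depth unchanged. Map velocities over about two minutes and locate clusters each time. Whatever survives both omissions does not require the surfactant, and speeds should be compared before ruling out a contribution from it.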